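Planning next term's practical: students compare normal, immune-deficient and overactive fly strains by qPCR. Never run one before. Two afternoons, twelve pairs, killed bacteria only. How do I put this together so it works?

I'd inject and freeze the flies beforehand, leaving students the extraction and qPCR. Use wild type, Relish mutants and pirk mutants, which overrespond. Freeze five flies per tube, either untreated or six hours after heat-killed E. coli.

Give each pair one genotype under both conditions, making four biological replicates. On the first afternoon, they extract RNA with a column kit, including DNase, and start reverse transcription. On the second, they run one immune gene and RpL32 in duplicate using published primers and prepared SYBR mix. That fills 96 wells, so book a second plate for water and no-RT controls. Teach delta-delta Ct during the run, using untreated wild type as everyone's baseline.

Rehearse everything a month ahead, since the pirk effect is only a fewfold, and keep that cDNA and data as backups. Diptericin can miss overactivation after a strong live infection, but that may not apply here, so rehearse with both it and Attacin D and use whichever separates the strains better.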